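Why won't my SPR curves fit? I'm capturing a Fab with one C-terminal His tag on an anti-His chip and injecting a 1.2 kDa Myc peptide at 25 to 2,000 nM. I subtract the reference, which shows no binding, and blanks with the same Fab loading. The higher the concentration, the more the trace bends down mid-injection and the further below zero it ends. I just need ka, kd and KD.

Your peptide's binding is probably releasing some Fab, which is about forty times heavier. Even matched blanks miss that, because they contain no peptide.

Replace the global fit with separate ones. Crop association before the bend and fit R = Req × (1 − exp(−kobs × t)). Regress kobs on molar concentration to get ka as the slope. For dissociation, use R = A × exp(−kd × t) + offset, with the offset unconstrained. Your KD is kd/ka.

This workaround isn't independently verified, so try several crop points. If they disagree, rerun with biotinylated Fab on streptavidin.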